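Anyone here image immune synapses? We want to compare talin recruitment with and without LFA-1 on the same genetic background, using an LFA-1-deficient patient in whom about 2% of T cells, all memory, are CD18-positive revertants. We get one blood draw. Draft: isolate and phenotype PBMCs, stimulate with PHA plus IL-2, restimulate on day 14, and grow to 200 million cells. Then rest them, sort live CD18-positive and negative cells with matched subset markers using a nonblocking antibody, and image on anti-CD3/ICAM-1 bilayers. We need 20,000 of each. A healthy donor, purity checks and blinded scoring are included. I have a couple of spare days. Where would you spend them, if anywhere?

Twenty thousand cells of each kind is a small requirement next to 200 million. Ten million T cells, a plausible yield from 10 to 20 mL of blood, would already contain about 200,000 revertants. Even recovering only a quarter after subset gating and sorting would be enough. So I have to ask what weeks of expansion would buy, and what they could cost.

The two populations have little reason to grow equally. LFA-1 supports the contacts and costimulation that help PHA responses, which could favor revertants. Conversely, revertants are all memory cells, possibly a few heavily divided clones, and could stall or die on restimulation while naive cells expand. I can't predict the direction. The huge final harvest would tolerate considerable drift, but sufficient numbers wouldn't guarantee comparable cells.

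That is my larger concern. The CD18-negative pool presumably starts with both naive and memory cells, and after two stimulations the naive descendants will also carry memory markers. Matching at the end could therefore pair longstanding memory revertants with recently primed negative cells, and a talin difference might reflect that history. Initial phenotyping can't trace which cells came from where. Neither purity checks nor blinding can recover that information, and the healthy donor has no equivalent mixture. The nonblocking antibody does address interference with ICAM-1 binding, and the bilayers suit the question, so I would leave those alone.

Sorting fresh cells lets the subset markers mean what they should. Its main risk is losing scarce cells in handling, which matters with one draw.

I would spend the spare days rehearsing a small sort, overnight rest and imaging with healthy donor cells at the expected numbers. If recovery predicts at least 20,000 usable revertants from the permitted blood volume, sort the patient's CD18-positive and negative memory cells on arrival, matched for CD4 or CD8 and differentiation state, and image them unexpanded. If it falls short, do the same initial sort, then expand the fractions briefly in separate wells under identical conditions. Either way, sort before stimulating.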